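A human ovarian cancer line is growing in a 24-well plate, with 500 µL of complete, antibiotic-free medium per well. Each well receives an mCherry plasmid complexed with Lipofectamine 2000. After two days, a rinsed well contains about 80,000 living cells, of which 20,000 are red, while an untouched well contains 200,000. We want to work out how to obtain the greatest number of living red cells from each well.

These counts arise from two processes acting together. The complexes deliver DNA, and in sensitive cells they also set off apoptosis, which is executed by caspases. Dying cells detach, so a rinsed well displays mainly survivors.

Let N be the number of cells expected without transfection, s the proportion of that number present and alive, and p the proportion of living cells that express. The yield is Y = N × s × p. Here s is 0.4 and p is 0.25, so Y is only a tenth of N.

Adding more complexes might increase p, but tends to decrease s. Gentle medium does not directly block the death program. If caspases account for much of the loss, however, inhibiting them raises s without reducing the DNA dose. It can also raise p substantially, for reasons that remain unsettled, and the two gains multiply.

Protection should precede the insult and last while the insult acts, which gives the procedure.

1. Prepare Q-VD-OPh, a pan-caspase inhibitor, at 50 mM in DMSO.
2. Add it 20 minutes ahead of the complexes. For 100 µM, the required volume is 100 µM × 500 µL ÷ 50,000 µM = 1 µL.
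3. Transfect without removing it, and maintain it through any medium change until measurement or 48 hours, whichever is sooner.
4. To culture beyond that, wash twice and return to ordinary medium.

The argument assumes caspase-dependent death, and its experimental basis is narrow. Test it with triplicate transfections containing inhibitor or 0.2% DMSO, plus untransfected wells. Collect floating and attached cells together, and use dye exclusion and fluorescence to obtain Y as total count × viable fraction × red fraction among viable cells. A smaller sub-G1 population supports the mechanism. Try 10 and 30 µM as well, retaining the lowest fully effective concentration.

It also follows that less is gained when s is already near one, and that the treatment cannot be used to study processes requiring caspases.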